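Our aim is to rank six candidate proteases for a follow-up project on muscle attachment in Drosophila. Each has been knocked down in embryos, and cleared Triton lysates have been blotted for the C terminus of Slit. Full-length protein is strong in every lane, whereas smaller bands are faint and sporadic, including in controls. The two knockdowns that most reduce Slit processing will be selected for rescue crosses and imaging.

First, establish in control embryos that the cleavage products can be recovered. Otherwise, the ranking may reflect extraction, since a missing C-terminal band alone cannot measure processing.

Reprobe for the N-terminal product near 150 kDa and search for its partner near both 80 and 40 kDa. The larger band can be obvious without collagenase, whereas the smaller may require it. This disagreement between laboratories is unexplained, so determine which applies here. A genuine 80 kDa band should nearly disappear in amontillado mutants.

If neither is reproducible, examine the insoluble pellet in hot SDS and the medium from gently dissociated embryos before assuming degradation. Incubate washed cells from about 75 embryos in 20 µL of PBS, with or without 2 µL of 10 mg/mL type VII collagenase, for 20 minutes at room temperature. Centrifuge at 4,000 × g for seven minutes and blot both fractions. An enzyme-dependent band suggests matrix retention, provided collagenase does not create it from soluble Slit.

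Rank candidates by fragment / (fragment + full-length) only if both forms are recovered and detected comparably. Otherwise, treat the selection as provisional.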